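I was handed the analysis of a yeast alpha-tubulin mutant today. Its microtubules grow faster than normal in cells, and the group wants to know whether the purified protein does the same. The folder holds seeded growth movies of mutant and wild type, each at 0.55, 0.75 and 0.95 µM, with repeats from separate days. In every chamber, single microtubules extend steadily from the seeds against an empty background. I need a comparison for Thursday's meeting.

Do I need more chambers? A mutant that favors assembly can polymerize in solution at ordinary concentrations, which would send me to much lower ones and, failing those, to a 1:1 blend with wild type. But this one elongates cleanly everywhere wild type does, so the existing movies will serve. Fast growth in cells is no reason to change the design.

I will measure rates from kymographs, fit rate against concentration as v = kC − b for each protein, and compare slopes and rates at matched concentrations, using the separate days to estimate uncertainty.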